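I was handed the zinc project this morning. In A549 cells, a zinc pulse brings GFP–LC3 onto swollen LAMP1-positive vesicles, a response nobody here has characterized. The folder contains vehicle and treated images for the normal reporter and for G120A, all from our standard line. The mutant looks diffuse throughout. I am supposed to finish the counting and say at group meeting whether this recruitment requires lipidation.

My difficulty is that every cell in this folder still lipidates its own LC3. If the vesicles prefer that form, G120A could look inactive despite being able to bind. More counting would only sharpen an ambiguous result. Above all, I need to see both reporters in cells that cannot lipidate any LC3.

I'll get an ATG5 knockout with its parental line and blot them after chloroquine. The knockout must show no LC3-II. Each line then gets each reporter separately, and each of those four cultures gets vehicle, zinc or two hours of starvation. That makes twelve groups. Starvation should raise puncta only for normal LC3 in the parent.

I'll calculate induction as treated minus vehicle puncta per cell within each culture. I can't borrow the parental baseline, because knockouts build up p62, which can gather unlipidated LC3 into aggregates.

What would change my mind? If zinc recruits both reporters in the knockout, lipidation is dispensable, however empty today's mutant images look, although lipidated LC3 might still be preferred. If only the parent's normal reporter responds, I'll favor a requirement, once I've seen that knockouts still make swollen vesicles. If the normal reporter alone responds in knockouts, I'll look for leftover or ATG5-independent lipidation.

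I also need the puncta to sit on LAMP1-positive membranes. Then I'll wash out soluble protein with saponin and blot what remains for endogenous LC3, with a membrane protein for loading. Zinc-dependent LC3-I retention without LC3-II in knockouts would back up independent association. Seeing LC3-I retained in the parent too would make a knockout artifact less likely.

I shouldn't assume the answer will flip. The evidence for masking is slim, competition hasn't been tested, and zinc may behave differently. For now, my slide will say that G120A was not recruited in cells containing endogenous lipidated LC3, and that the requirement remains open.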